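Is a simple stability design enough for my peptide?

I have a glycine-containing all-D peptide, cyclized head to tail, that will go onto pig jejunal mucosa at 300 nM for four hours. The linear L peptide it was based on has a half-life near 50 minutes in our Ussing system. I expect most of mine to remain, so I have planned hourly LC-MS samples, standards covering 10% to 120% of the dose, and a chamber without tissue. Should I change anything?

Keep your design as it stands. High survival is a reasonable expectation for this molecule, and your standards leave room for considerably more loss than you anticipate.

The all-D peptides that call for extra caution are those with an exposed glycine at a chain end. Because that residue is achiral, intestinal enzymes may go on removing it. One then plans around roughly double the L half-life and allows for a new dominant product. Labs do not all see that behavior, so anyone with such a peptide should test it on their own tissue.

Your peptide is joined head to tail, which leaves no free amino or carboxyl terminus for those enzymes to work from. Its glycines are all within the ring, and doubling the linear peptide's 50 minutes would tell you nothing useful.

Take a time-zero sample, collect hourly as intended, and calculate percent remaining as 100 × C(t)/C(0), correcting for any buffer you replace. Compare that curve with the tissue-free chamber to account for sticking. Those measurements will be enough to check your expectation.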